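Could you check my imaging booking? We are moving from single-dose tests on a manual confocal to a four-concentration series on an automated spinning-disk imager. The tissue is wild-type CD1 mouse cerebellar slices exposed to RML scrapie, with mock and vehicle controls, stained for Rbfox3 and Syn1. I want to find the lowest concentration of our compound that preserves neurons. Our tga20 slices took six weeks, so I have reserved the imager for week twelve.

Move the main booking to week 24. Unlike tga20 slices, which overexpress prion protein, CD1 slices follow roughly the live mouse's timetable. Prion load levels off around week 11, but neuronal and synaptic loss becomes detectable only around week 20. At week twelve, every concentration will probably look like vehicle, and a faster imager cannot measure damage that has yet to happen.

Run the full concentration series on days 140 and 168, with day 168 as primary. Take small control harvests on days 28, 56, 84 and 112 to follow seeding activity and staining. Healthy cultures can last this long, but start a backup batch. Three weekly 1 mL changes will use 72 mL of medium per insert, plus overage.

Program three granule-layer fields per slice, and average the stained area in their projections. Compare concentrations only once infected vehicle slices show less signal than age-matched mocks. Otherwise, call the run inconclusive.

These dates rest on limited evidence, so shorten later runs only if your own controls show earlier loss.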